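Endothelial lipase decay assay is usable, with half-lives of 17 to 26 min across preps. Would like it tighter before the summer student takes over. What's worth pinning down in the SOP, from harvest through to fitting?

I'd pin down sample temperature, heparin concentration and time from harvest to freezing first. Heparin at around 1 U/ml can shorten soluble EL's half-life at 37°C, so uneven carryover could explain some of your spread. Before rewriting anything, run three preps side by side on three days. If each keeps its own half-life, concentrate on the harvest, and if they move together, concentrate on the assay.

For harvest, fix the passage range, confluence, DNA amount, medium volume and collection time. Specify one heparin lot and a low concentration, such as 0.1 U/ml for 24 hours, after two washes to remove serum. Whether that little affects stability is uncertain, so check once against a heparin-free harvest. Chill immediately, spin cold and snap-freeze single-use aliquots within an hour for storage at -80°C. Blot each prep, since the proportion of cleaved EL can vary, and make a large reference batch now.

For the decay, buffer with 25 mM HEPES adjusted at the working temperature, because bicarbonate medium drifts alkaline. Match starting activities using identically harvested mock medium so that protein and heparin stay constant. Record the final heparin concentration, since normalising to time zero won't remove a difference in decay rate. Use a fixed volume, say 50 µl, in thin-walled tubes in one PCR block with a heated lid, as even a degree can matter. Define time zero after a two-minute warm-up, then sample at 5, 10, 15, 20, 30, 45 and 60 minutes in duplicate. Stagger the starts so that all tubes finish together and spend equal time on ice.

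At the reader, fix the substrate lot and preparation, gain and temperature, and include mock medium and a dye standard. Take slopes over the same early window, such as the first five minutes, because the enzyme keeps decaying during the read.

Fit mock-subtracted rates to a single exponential by nonlinear regression, letting the starting activity float and fixing the plateau at zero unless a two-hour sample shows real residual activity. Log-linear fits give noisy late points too much weight. A locked template with written exclusion rules keeps this consistent.

Run the reference every time, and have the student get three consecutive runs within about 15% of its established half-life before starting on real samples.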